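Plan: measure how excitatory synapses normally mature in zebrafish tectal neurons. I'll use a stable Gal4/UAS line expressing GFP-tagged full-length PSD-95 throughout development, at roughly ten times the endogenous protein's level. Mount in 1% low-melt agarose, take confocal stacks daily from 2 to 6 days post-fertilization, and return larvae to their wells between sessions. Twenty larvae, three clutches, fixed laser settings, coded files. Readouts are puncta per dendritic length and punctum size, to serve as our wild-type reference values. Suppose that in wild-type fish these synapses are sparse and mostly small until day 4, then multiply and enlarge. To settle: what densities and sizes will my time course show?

PSD-95 is a working part of the synapse. It anchors AMPA receptors through their auxiliary subunits, binds adhesion proteins and stabilizes new contacts, so its abundance helps set synapse size and maturity. The GFP-tagged full-length protein keeps these activities.

Could the label therefore drive the process I want to watch? A trace amount would probably do little, but this is a tenfold excess, present before and throughout synapse formation. It pushes directly on both readouts, and every larva carries it. Coded files, fixed settings and three clutches will only make the biased values reproducible.

I should expect puncta to be larger and probably denser than in wild-type fish, especially on days 2 to 4, when they ought to be sparse and small. The rise after day 4 will probably come early or look flattened. Surplus protein may also form nonsynaptic clusters and raise the dendritic background. I cannot predict the exact densities and sizes or correct them afterwards, so they cannot serve as wild-type reference values.

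I will keep the imaging schedule but change the label to a transcriptionally regulated PSD-95 FingR, which marks the endogenous protein with little excess probe, or to a tag knocked into the endogenous gene. Before adopting the numbers, I will compare synaptic immunostaining in labelled fish and unlabelled siblings on days 3 and 6.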